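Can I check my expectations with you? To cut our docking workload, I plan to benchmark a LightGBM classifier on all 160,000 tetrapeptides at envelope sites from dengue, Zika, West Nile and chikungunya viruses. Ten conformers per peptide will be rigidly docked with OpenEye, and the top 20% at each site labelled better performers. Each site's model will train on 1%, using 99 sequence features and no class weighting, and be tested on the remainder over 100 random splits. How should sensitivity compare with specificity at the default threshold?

LightGBM builds trees to minimise log loss, so without weighting it estimates each peptide's probability of being a better performer in a population where only one in five is. The default threshold then calls a peptide positive only when that probability exceeds 0.5. Each training set will contain about 320 positives and 1,280 negatives, and a peptide needs fairly strong evidence to climb from the 20% baseline to better than even odds.

Now consider where the errors fall. Your labels cut through a continuous score distribution, out on one shoulder. Many positives sit just beyond the cutoff, whereas most negatives lie well away from it. Sequence features should capture broad influences such as size, aromaticity and charge, but they will miss some of the geometric fit. Borderline peptides will therefore get middling probabilities, and those make up a much larger share of the positive class.

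I did wonder whether rigid docking with only ten conformers could upset this, since tetrapeptides are very flexible and some will score badly just because a suitable shape was never tried. That adds scatter which the features cannot predict well. But less predictable labels pull the probabilities towards 20%, leaving even fewer positives above 0.5, so it would widen the gap in the same direction.

So I'd expect specificity to be clearly higher than sensitivity at all four sites. As rough estimates, specificity might be 0.90 to 0.97 and sensitivity 0.5 to 0.8, with sensitivity varying more between sites and splits. The 100 splits should show that ordering very consistently. For cutting your docking workload, it means the default threshold will discard most poor performers while also losing an appreciable share of good ones. If you want to retain more of those, lower the threshold using cross-validation within the training set and accept some extra docking.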